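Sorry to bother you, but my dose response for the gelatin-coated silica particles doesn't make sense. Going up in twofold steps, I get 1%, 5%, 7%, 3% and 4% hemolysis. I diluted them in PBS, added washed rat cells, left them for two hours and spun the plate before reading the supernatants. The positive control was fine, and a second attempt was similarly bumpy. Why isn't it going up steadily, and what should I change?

My best bet is that hemolysis is low throughout, and the bumps come from stray cells or particles in the supernatant. Both scatter light, easily adding a few percent. Check by reading at 700 nm, where hemoglobin barely absorbs, then respinning and rereading. If the bumps disappear, use a V-bottom plate, spin at 1,000 g for five minutes and take only the top half. Fine silica may need a second spin in tubes, around 15,000 g for ten minutes.

Next most likely is clumping in PBS, which makes the effective dose erratic. Look under a microscope, or check by DLS at zero and two hours. Prepare each dilution from freshly dispersed stock just before use, and mix gently during incubation.

The particles could also be adsorbing released hemoglobin, pulling down the top doses. Incubate each dose with cleared lysate equivalent to about 10% hemolysis, spin and compare with lysate alone. Any loss means those doses underestimate damage.

Next time, run triplicates in scattered positions, with particle-only blanks at every dose, and extend the range fourfold if you can. Bare silica makes a useful comparison, since gelatin should mask its hemolytic surface. If the curve stays flat, report low hemolysis with no dose dependence over that range.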